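How much does a definition of "positive" decide before I see any data? Two things I've been reading suggest quite a lot.

In ultrasound mapping of vessels, injected bubbles are located frame by frame. Allowing only a quota of the brightest detections can wipe out a dim vascular layer while its bright neighbor looks excellent. Clutter and noise probably use up the places.

In HIV work, an antibody usually counts as neutralizing a strain once it halves infection. Some level off short of that, however much is added. Their real activity gets entered as viral resistance, unless someone inspects the curves and validates a lower threshold against controls.

Both definitions fit the familiar case so closely that a whole class of real ones falls outside.

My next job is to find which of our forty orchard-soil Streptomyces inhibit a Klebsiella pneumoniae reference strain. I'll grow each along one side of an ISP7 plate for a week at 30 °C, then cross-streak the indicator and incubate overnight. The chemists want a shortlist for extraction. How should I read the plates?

Any score I choose will contain a picture of what inhibition looks like. The natural one, a clear gap at the producer's edge, would be my brightness quota or halfway mark. Klebsiella on ISP7 has been seen growing beside Streptomyces while failing farther out, though nobody knows why. Those isolates would never reach the chemists.

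Lowering the threshold, as with the antibodies, won't help, because an active isolate can have a gap of exactly zero. I have to change where I look.

I'll swab the indicator evenly at 0.5 McFarland, since a loop running dry could imitate distant inhibition. Identical streaks on producer-free ISP7 of the same age must grow uniformly. Against those, I'll map normal, impaired and absent growth along each full streak. Isolates with distant inhibition stay on the shortlist and get repeated with fresh inoculum. Only those matching the control everywhere come off.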